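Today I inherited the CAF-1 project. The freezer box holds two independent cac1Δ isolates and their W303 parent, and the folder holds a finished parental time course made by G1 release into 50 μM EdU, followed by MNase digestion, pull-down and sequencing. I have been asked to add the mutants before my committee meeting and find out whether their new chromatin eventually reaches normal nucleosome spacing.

My instinct is to copy the existing protocol, but equal doses would not make this fair. In cac1Δ, that much EdU can switch on the checkpoint and seriously hold up S phase, although the unlabelled mutant replicates roughly on schedule. I could mistake a response to the label for an assembly defect, and later harvests would still carry the stress.

I need density labelling, which means redoing the parent too.

I will grow all three at 30°C in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate medium until their DNA is heavy throughout. They get 90 minutes of alpha factor there, then filtration, a wash, and 60 minutes in light rich medium, still with alpha factor. After another wash, I release them into light medium at 23°C with no EdU. Provisionally, I will fix at 33, 38, 43, 48, 53, 60 and 80 minutes.

Next I digest with MNase, purify the DNA and put it in CsCl, using 1.4 g per gram of Tris-EDTA. I must book the vertical rotor for three days per run: 65,000 rpm for 50 hours, 50,000 for 18, then 28,000 for 3.5. From about 20 fractions, I will dialyse and sequence each digest's replicated heavy-light and unreplicated heavy-heavy pools.

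Before trusting anything, I want early heavy-light peaks at origins, spreading comparably across strains. Firing varies between cells, so I will date the DNA by dividing the one-sided distance holding half the reads around isolated origins by 1.6 kb/min. Then I can compare the pools' promoter-aligned peaks and cross-check with dinucleosome sizes. I anticipate mutant spacing stretching from around 165 to 170 bp in mid S phase before mostly returning.

I lose enrichment and cannot see DNA under about five minutes old, which is acceptable for a question about recovery. Less EdU is tempting, since the warning is only qualitative, but lower doses are unvalidated. I would first need flow cytometry and checkpoint blots with and without it.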